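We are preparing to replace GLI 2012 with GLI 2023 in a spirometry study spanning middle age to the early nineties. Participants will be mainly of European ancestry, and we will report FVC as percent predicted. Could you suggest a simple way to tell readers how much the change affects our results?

Most people would quote one average upward shift, but that conceals a reversal. GLI 2023 predicts slower late-life decline and exceeds every GLI 2012 group after about 78 in women and 91 in men of average height. Those participants' percentages fall.

Before switching, compare both predictions across your ages, sexes and heights. Convert individually, using old percentage × old prediction / new prediction. Also run GLI 2012 Other, the four-group average that keeps the earlier age trajectory. Show readers the shift by age and sex, and publish both analyses.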